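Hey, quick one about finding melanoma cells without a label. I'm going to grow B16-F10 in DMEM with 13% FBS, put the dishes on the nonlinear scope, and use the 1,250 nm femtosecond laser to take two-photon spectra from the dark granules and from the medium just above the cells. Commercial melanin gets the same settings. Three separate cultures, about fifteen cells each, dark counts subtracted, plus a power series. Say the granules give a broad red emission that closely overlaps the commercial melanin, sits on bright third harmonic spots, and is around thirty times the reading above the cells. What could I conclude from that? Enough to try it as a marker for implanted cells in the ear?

I picture a B16-F10 cell leaving the incubator with its melanosomes already loaded. On the stage it cools, and its medium drifts alkaline over tens of minutes. That could stress it, but melanin is a stable polymer that turns over far more slowly than an imaging session lasts, so the pigment I want is still there.

Then the beam arrives. A granule absorbs some light and warms, and at high power it could be damaged into something brighter. I'd worry if emission rose with repeated scans, showed an abrupt threshold, or came with bubbling. Absorption is comparatively weak at 1,250 nm, though, and the power series should expose this. A reversible, roughly quadratic response would settle it for me.

Could the granule be something else? Lipid droplets give third harmonic signal, and lipofuscin emits broadly, but neither readily explains dark granules in a pigmented line with a spectrum matching melanin. Medium fluorescence would need to be around thirty times stronger to account for the reading.

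I'd conclude that the emission very likely comes from melanin in melanosomes, and yes, that is enough to try it in the ear. The thirtyfold contrast is against medium, so I'd expect less in tissue. I'd image an uninjected ear first and separate out collagen's narrow second harmonic at 625 nm. Because the marker reports pigment, I'd also check early identifications against histology or labelled cells, since host melanocytes and macrophages that have eaten melanin can carry it too.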